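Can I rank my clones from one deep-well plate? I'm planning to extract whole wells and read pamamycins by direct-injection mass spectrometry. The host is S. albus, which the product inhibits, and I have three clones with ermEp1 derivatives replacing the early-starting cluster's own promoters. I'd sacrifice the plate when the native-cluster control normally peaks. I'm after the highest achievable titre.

That plate could label your best clone a weak producer. These swaps can delay production, for unknown reasons, and sustain it for days after the control peaks.

Prepare one plate per time point, each holding the control and clones in triplicate from matched inocula. Sacrifice plates every 12 h from 0 to 96 h, plus one at 18 h, measuring congeners and biomass. Keep spares for clones still rising. Use the control's harvest time only if the curves match. If they shift either way, first try harvesting each clone at its own peak.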